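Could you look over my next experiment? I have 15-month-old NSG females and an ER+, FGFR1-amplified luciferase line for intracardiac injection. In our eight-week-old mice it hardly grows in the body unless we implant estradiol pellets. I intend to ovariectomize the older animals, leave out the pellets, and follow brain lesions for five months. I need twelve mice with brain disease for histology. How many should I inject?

Provisionally 24, but first prepare for most or all of them to develop tumors outside the brain. The pellet requirement you see at eight weeks may not hold at fifteen months, and removing the ovaries is unlikely to keep the body clear. Systemic disease could force euthanasia before month five.

Begin with an aged pilot, with and without ovariectomy, alongside young ovariectomized mice with and without pellets. This matters because the evidence comes from very few lines. Track head and trunk signals separately against a tumor-free animal, and agree with your veterinarian on stopping rules for weight loss, breathing, mobility and tumor burden. Choose a harvest date that precedes those limits. At necropsy, examine the organs individually and have brain sections counted blind.

For numbers, divide twelve by survival times brain incidence among survivors. Allowing for roughly a third dying of age gives 12/(0.65 × 0.8), rounded up to 24. That delivers twelve only on average, so add a margin and recalculate if body disease reduces pilot survival.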